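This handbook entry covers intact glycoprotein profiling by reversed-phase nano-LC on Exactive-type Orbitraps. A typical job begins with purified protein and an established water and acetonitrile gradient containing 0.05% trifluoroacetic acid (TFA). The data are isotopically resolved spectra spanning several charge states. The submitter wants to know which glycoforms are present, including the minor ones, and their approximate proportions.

1. **Establish references.** Select three glycoforms of high, middle and low intensity, so that losses of faint species will show. Add up each one's three largest isotope peaks over its three largest charge states.

2. **Measure bound acid.** TFA adducts divide the signal and resemble extra glycoforms. Repeat the sums at m/z offsets of n × 113.993/z, for n = 1 to 3 and charge z. Record unadducted intensity and the adducted-to-unadducted ratio for three injections per condition.

3. **Turn on All Ion Fragmentation (AIF) at the lowest energy, 10 eV.** This step matters most and may suffice where TFA is essential. Expect roughly tenfold fewer adducts and severalfold more signal. Although the adducts are noncovalent, in-source CID can leave them unchanged even at its 100 V maximum. AIF uses a different scale and works in the nitrogen-filled collision cell, where energy transfer may be more effective.

4. **Where separation allows, substitute 0.05% difluoroacetic acid (DFA) for all the TFA.** Together with AIF, this nearly eliminates adducts. Halving TFA improves signal without clearing them, and mixtures still give TFA adducts. DFA brings earlier elution and some overlap, while raising it to 0.1% recovers separation at the expense of weak glycoforms. Measure its satellites at n × 96.002/z and choose charge states afresh, because they move up by about one.

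5. **Select conditions by usable glycoforms.** Count those with clean, non-overlapping isotope patterns exceeding a fixed intensity, such as 10,000, in every replicate. A raw peak count would reward adducts.

6. **Check for damage.** Look for greater sialic acid loss (291.095 Da) with AIF than without it. A stable charge distribution offers only indirect reassurance.

7. **Verify locally and report cautiously.** These expectations rest on limited, imperfectly matched evidence. In-source CID does work on some setups, so run a paired on/off test on yours. Report glycan compositions as proposals, because intact mass cannot confirm them.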